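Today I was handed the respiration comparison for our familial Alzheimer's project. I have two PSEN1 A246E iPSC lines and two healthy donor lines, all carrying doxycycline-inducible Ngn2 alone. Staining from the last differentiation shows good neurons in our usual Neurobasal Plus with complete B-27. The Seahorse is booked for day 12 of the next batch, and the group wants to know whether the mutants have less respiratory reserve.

I need to settle the feed first. Complete B-27 supplies vitamin E, glutathione, catalase and superoxide dismutase, which probably cushion the stress I want to see. My mutants could look normal despite being vulnerable.

When doxycycline comes out on day 5, I will move all four lines to medium with 2% B-27 minus antioxidants and refresh it every three days. That will be my primary comparison.

I also need a day 20 booking. The deficit can show by day 12 when miR-9/9* and miR-124 are co-induced, but with my construct an early negative settles nothing.

On both days I will inject oligomycin, titrated FCCP, then rotenone with antimycin A. Spare capacity will be (FCCP rate − final rate)/(last baseline rate − final rate). Nuclear counts and maturation markers should expose cell loss or slow differentiation, and CellROX can corroborate stress.

The evidence is thin and labs disagree, so I will check the medium effect against sister wells in complete B-27. Any deficit goes into my report as vulnerability under reduced antioxidant support.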